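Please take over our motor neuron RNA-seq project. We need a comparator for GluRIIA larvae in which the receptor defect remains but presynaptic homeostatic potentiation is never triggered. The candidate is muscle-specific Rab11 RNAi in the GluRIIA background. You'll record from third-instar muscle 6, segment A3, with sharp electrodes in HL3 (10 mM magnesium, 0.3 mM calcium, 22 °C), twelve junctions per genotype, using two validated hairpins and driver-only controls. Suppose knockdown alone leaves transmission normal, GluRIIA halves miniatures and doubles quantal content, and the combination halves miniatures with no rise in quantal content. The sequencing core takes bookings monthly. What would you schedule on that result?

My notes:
The comparator has to contain neurons that never received the homeostatic signal in the living larva. What I would have is a failure to raise quantal content in a dissected preparation, so I need to see how far one supports the other.

Could Rab11 knockdown simply damage the synapse or change the receptor defect? It disrupts membrane recycling broadly, but transmission is normal with knockdown alone, and miniatures are still halved in the combination. The stimulus for compensation seems intact. An off-target effect is unlikely with two hairpins agreeing, and twelve junctions should comfortably resolve a twofold difference. Knockdown could alter neuronal transcripts by other routes, but sequencing the same four genotypes would let me estimate that contribution.

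The bath is harder to dismiss. I would record in 0.3 mM calcium against 10 mM magnesium, where release probability is low, whereas the sequenced neurons will have spent their lives in haemolymph with several times more calcium. Release depends steeply on calcium entry, and potentiation involves both increased influx and a larger releasable vesicle pool. A terminal that received the signal but carried out only part of the response could look uncompensated in this saline and still compensate in the animal. Muscle 6 also sums Ib and Is inputs, whose relative contributions shift with calcium. Restricting the hairpins to muscle makes failed induction plausible, but a weakened retrograde signal could give the same recordings. I might then sequence two triggered populations and subtract away the very transcripts we want.

On that result I would schedule two-electrode voltage clamp at about 1.5 mM calcium, using the same genotypes and both hairpins, with Bruchpilot staining of siblings to see whether active zones still remodel. Sequencing waits for the following monthly slot, and goes ahead only if compensation and remodelling are both absent in the combination. Hidden potentiation is a risk rather than a finding, but I think it likely enough to justify a month.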